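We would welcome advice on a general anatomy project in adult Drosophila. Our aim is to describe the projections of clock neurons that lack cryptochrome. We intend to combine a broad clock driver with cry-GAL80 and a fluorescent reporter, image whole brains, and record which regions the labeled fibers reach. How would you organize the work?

Verify in counterstained brains that each unwanted cell type of the parent driver lacks reporter before you assign any fiber. Some CRY-positive groups stay labeled despite cry-GAL80 with at least one clock driver, so the genotype alone cannot identify an arbor. Count cell bodies by group, using anti-PER and anti-PDF, in roughly ten brains apiece with and without GAL80. Match the settings and use one bright, non-stochastic reporter. If just your targets remain, go ahead. If others show even weak signal, keep the map provisional and confirm its branches and endpoints with an independent, narrower driver.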